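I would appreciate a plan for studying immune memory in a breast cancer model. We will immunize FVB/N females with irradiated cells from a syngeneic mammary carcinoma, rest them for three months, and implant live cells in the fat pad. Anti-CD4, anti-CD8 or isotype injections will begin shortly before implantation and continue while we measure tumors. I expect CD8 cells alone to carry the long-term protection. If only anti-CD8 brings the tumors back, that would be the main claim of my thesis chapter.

That pattern would show that CD8 cells matter, but the word "alone" needs more support. Tumors could stay small under anti-CD4 because CD4 cells contribute nothing, or because the antibody restrains growth enough to make up for their loss. Such restraint appears to occur in vaccinated BALB/c mice carrying a marrow-homing line of the myeloma MOPC315. It is not established for your carcinoma or strain, yet an epithelial origin does not rule it out. I would proceed as follows.

1. Set aside unvaccinated females now, so that they will be the same age as the immunized mice after the rest period.

2. Assign both cohorts to anti-CD4, anti-CD8 and the corresponding isotypes. Implant them side by side from one cell preparation, and follow the same injection calendar.

3. Check depletion by flow cytometry. This verifies removal of the cells without revealing what else the antibody does. Isotype treatment of immunized mice cannot reveal that either, since the isotype never engages the target.

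4. Plot each depleting antibody against its isotype in the unvaccinated cohort. These mice have no vaccine protection to lose, so a flatter curve exposes restraint that could conceal such a loss in the immunized cohort. An effect that depends on prior immunization will escape this comparison.

5. If anti-CD4 flattens the curve, try cell transfer next. Collect T cells from immunized, rested donors, leave one portion complete, and remove CD4 cells from the other by sorting. Give the portions to separate naive females, then implant tumors without injecting any depleting antibody. Transfer may not succeed in this system, so use a few mice first to see whether the complete portion protects.

6. Interpret each subset separately. Clear tumor outgrowth after CD8 depletion can be read in the ordinary way.

If you get the pattern you expect, build the chapter around the need for CD8 cells, and describe the CD4 role as unresolved until you can exclude a compensating effect of anti-CD4.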